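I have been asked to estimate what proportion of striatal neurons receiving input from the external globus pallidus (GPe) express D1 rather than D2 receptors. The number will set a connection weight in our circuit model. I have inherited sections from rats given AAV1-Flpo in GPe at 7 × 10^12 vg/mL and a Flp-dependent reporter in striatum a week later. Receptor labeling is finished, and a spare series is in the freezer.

Before scoring receptors, I need to know how these cells acquired Flpo. AAV1 can cross synapses forward, but it also travels backward along axons, and striatum projects massively to GPe. My ratio could describe the senders.

Projection size alone won't settle this. This preparation appears to label mainly GPe recipients despite that reverse pathway. Other labs have had mixed results, though, so I should test our material.

The useful difference is location. GPe boutons are roughly five times denser in matrix than in striosomes, whereas GPe-projecting cells are equally dense in both.

1. I will confirm that the reporter had more than two weeks to express.
2. For the retrograde pattern, I will inject 5% FluoroGold at the same GPe site in other rats, at least four days before perfusion.
3. For the anterograde pattern, I will label GPe axons separately. Their boutons should contain VGAT rather than VGluT1 or VGluT2, since motor cortical and thalamic axons also prefer matrix.
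4. I will outline striosomes with mu-opioid receptor staining and pair each with an equal area of adjacent matrix, staying within the reporter's spread.
5. I will count somata and calculate matrix/(matrix + striosome) for each rat.

The comparison decides whether I continue. A viral fraction near FluoroGold's suggests retrograde labeling, and I would withhold the ratio. A strong shift toward the bouton pattern supports transsynaptic spread.

Treating every striosomal cell as retrograde gives a rough contamination ceiling of (1 − viral fraction)/(1 − tracer fraction). That assumes retrograde AAV1 samples cells as FluoroGold does and the reporter works equally in both compartments. I will check that a constitutive reporter in the same capsid labels striosomes.

If all this holds, the modelers get a ratio for putative GPe recipients, with the ceiling attached. Proving input to any one cell would take optogenetic recording.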